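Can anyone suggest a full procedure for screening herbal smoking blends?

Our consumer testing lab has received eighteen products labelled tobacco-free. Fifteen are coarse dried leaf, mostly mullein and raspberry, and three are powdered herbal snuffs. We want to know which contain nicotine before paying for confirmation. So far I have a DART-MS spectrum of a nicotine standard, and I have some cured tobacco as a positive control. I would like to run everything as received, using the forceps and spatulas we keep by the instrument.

Best answer: Run all eighteen inside folded filter paper. The snuff would obviously blow off a spatula, but dried leaves in forceps can also scorch and release fragments. Tobacco lodged in the inlet could then make the next product look positive. Porous paper holds back the solids and lets desorbed nicotine reach the spectrometer.

1. Put on gloves and fold a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half twice to form a cone.
2. Load 10 mg of leaf or 20 mg of snuff right down in the tip, using fresh paper each time.
3. Close it by clamping pressure, with no glue or staples. A printed plastic frame with an open window works. An ordinary clamp is untested.
4. Leave 3 cm between source outlet and inlet. Fix the loaded tip on the central gas axis, keep the holder out of the stream, and set a height stop so that every cone sits alike.
5. Select positive mode with helium at 3 L/min. Start leaf at 350 °C with a 50 V grid, and powder at 200 °C with a 350 V grid, each for 30 seconds.
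6. Record an empty mounted cone at both settings. Ambient peaks near m/z 114.091, 149.023 and 279.159 are common, but the paper should add no dominant ions.
7. Since these settings are only starting points, run a representative positive sample in triplicate. Adjust height and temperature until your weakest target consistently exceeds a signal-to-noise ratio of 3. Going beyond 400 °C or one minute may damage paper and sample.
8. Follow strong samples with another blank, inspect the interface for particles, and look for scorching.

Weak ions may drop to roughly a third of their bare signal-to-noise, so use extraction and LC-MS/MS for traces or concentrations. Support for the approach is limited to one instrument and largely visual judgements of cleanliness, which makes your own blanks important.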